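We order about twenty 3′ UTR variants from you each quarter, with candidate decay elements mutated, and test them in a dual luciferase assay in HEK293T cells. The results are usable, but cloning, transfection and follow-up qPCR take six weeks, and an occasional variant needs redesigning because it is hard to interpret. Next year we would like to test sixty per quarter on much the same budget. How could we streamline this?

I'd move to 96-well assays and reserve qPCR for hits. Ask us to quote for sixty variants cloned and sequence-verified in one vector carrying both luciferases. If that exceeds your budget, order short fragments for parallel Golden Gate assembly.

Transfect 50 to 100 ng per well in triplicate on three days, with wild-type and known decay controls on each plate, and read at 24 hours. Freeze a duplicate plate so qPCR needs no new transfection.

To reduce redesigns, keep lengths constant, screen for newly created miRNA, splice and polyadenylation sites, and mutate key elements two different ways.

If your elements fit within about 200 bases, an oligo pool with RNA/DNA sequencing can be cheaper per variant, though it misses translational effects. Pilot either approach with twenty variants you've already measured.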